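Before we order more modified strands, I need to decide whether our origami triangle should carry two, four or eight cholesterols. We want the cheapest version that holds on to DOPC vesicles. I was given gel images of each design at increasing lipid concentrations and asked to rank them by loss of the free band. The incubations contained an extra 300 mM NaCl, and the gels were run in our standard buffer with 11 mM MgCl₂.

The running buffer contains magnesium. Once the added sodium disperses in the wells, magnesium could stick DNA to lipid and flatter a weak design. Before ranking anything, I will repeat the titrations without magnesium anywhere. Triangles get exchanged into HEPES buffer with 500 mM NaCl to keep them folded, vesicles get the same buffer, and the chilled gel and tank get plain 0.5× TAE. Labs report mixed success, so the order waits until imaging shows intact triangles and a cholesterol-free version shows no shift at the top lipid dose.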